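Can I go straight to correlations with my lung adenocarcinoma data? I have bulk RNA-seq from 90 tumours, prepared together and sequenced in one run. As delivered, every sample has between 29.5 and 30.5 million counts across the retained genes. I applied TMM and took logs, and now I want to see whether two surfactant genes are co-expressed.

Yes, you can. The usual worry with scaled counts arises when library sizes differ appreciably. Many genes don't follow those differences proportionally, so a single factor per sample leaves trends that can invent or obscure co-expression. Such data need testing and, where affected, correction for each gene.

Your totals span only about 3%, however, which leaves essentially no size variation to drive those trends. Keep your log TMM values, calculate the correlation, and inspect the scatterplot for outliers. As always with bulk tissue, consider cell composition before claiming shared regulation.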